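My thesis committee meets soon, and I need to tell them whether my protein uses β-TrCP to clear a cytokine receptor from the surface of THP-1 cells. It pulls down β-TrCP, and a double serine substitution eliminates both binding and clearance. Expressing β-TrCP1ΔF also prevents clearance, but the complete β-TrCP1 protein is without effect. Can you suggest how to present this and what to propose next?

Most people would present these as converging proof of ligase dependence, but they amount to blocking one motif twice. A different partner could be excluded both times, and your complete β-TrCP1 control need not cover the site as the fragment does. Tell the committee that clearance needs the motif and is sensitive to the fragment.

Propose deleting both β-TrCP genes and then reintroducing the ligase receptor. In parental, deleted and restored cells, express your protein, the serine mutant or vector. Normalize cytokine receptor staining to vector within each background.

Dependence predicts that deletion makes your protein no better than the mutant, and that reintroduction repairs the defect. Continued superiority over the mutant supports a ligase-independent job for the motif.

If there is time only for siRNA, target both paralogs, measure depletion and confirm that IκBα degradation fails. Even then, continued clearance would not establish independence. HIV-1 Vpu can counter tetherin despite such silencing, yet perform like its motif mutant after knockout. Researchers still dispute that example, so promise a direct test in your cells.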